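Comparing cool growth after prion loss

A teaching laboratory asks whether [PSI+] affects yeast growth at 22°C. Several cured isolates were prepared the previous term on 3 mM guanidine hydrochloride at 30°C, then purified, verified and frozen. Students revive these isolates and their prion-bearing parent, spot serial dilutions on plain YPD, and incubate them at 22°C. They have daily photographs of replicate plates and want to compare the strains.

The plates incubated at 22°C contain no guanidine. When present at that temperature, 3 mM can hinder even wild-type colony formation, especially from dilute inocula. These cells encountered it only during an earlier treatment at 30°C, so no dose adjustment is called for.

Analyze the photographs in the usual way. Measure well-separated colonies at matched times and similar crowding, average within each replicate, and compare each cured isolate with the parent. A difference shared by independent isolates supports an effect of prion loss on cool growth.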